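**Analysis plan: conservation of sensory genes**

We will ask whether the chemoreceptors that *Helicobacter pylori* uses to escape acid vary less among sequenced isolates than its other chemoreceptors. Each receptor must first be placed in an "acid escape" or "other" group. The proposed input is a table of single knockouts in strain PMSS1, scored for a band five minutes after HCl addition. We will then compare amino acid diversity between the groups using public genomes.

A quick analysis of that table would put the wrong genes in the acid-escape group. TlpB would enter because its knockout forms no band, although those cells flee an acid point source in seconds. TlpA and TlpD would be missed by single-knockout tests of escape, because each covers for the other in PMSS1. Losing both abolishes the response. No number of genomes would repair these labels, so we will derive them from early movies of single and combined knockouts.

**Strains.** The panel will comprise wild type, nonchemotactic ΔcheW, all single receptor knockouts and the doubles, including ΔtlpA ΔtlpD.

**Recording.** A grease ring on a glass-bottom dish will hold 270 µl of motile culture at 37°C and OD600 0.3, in Brucella broth containing 10% fetal bovine serum at about pH 6.7. A microinjection needle will release 100 mM HCl, starting at 30 hPa. Phase-contrast recording at 30 frames per second will cover 10 seconds before insertion and 20 seconds after, with five movies per genotype.

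**Scoring.** We will count swimming tracks per six-frame block and normalize each movie to its own baseline. Responders should largely leave within about 10 seconds. A genotype counts as defective only if it continues swimming near the tip while wild type leaves.

**Specificity.** Defective strains that retain TlpB will receive 50 mM HCl with 5 mM urea in urea-depleted medium. Approach with no clear zone, where wild type stops short, excludes a general steering failure.

**Grouping and comparison.** A receptor joins the acid-escape group if its loss removes escape alone, or if it is a necessary member of a combination that does. The labels describe immediate escape in PMSS1 near pH 6.7. We expect the movies to place TlpA and TlpD in that group, and will then compare their per-site amino acid diversity with that of TlpB and TlpC.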